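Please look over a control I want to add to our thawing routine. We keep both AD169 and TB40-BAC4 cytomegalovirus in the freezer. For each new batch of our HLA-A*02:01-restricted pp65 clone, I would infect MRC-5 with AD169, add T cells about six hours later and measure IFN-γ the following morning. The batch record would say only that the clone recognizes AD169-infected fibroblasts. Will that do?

Yes, that control suits the statement you intend to make. Difficulty comes when an AD169 response is used to predict recognition of a clinical-like virus. A pp65 clone like yours can be silent when first placed on fibroblasts 48 hours after TB40-BAC4 infection, and because labs see differing outcomes, that use calls for its own pilot. Your record concerns only AD169, and you are testing early, when recognition of that strain is strong.

Seed replicate wells from a single MRC-5 culture. Infect one set at your normal dose, leave one uninfected, and load a third with the clone's peptide. At six hours, add the same number of viable T cells to each set, then collect the medium next morning for ELISA. Keep the virus dose and the interval constant between batches, since the AD169 pp65 signal declines as infection proceeds.

Pass each batch whose infected and peptide-loaded wells clearly exceed the uninfected ones, and write the record as you proposed.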